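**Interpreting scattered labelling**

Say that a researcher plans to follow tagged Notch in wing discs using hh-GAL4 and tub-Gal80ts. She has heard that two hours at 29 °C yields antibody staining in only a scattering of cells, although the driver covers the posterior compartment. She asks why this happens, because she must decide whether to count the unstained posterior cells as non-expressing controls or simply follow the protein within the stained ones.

The cause is not known. Cells may escape repression at different times, or most may express weakly, with only the brightest visible. She therefore cannot take unstained neighbours to be non-expressing, or stained cells to be typical.

Following the protein needs neither assumption. After two hours, Notch in the isolated cells still occupies perinuclear endoplasmic reticulum (ER), a starting point that overnight induction would miss. She should use unshifted siblings as her negative control, confirm that they are blank and that the pulsed signal overlaps Calnexin, and then chase at 18 °C, scoring the stained cells.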